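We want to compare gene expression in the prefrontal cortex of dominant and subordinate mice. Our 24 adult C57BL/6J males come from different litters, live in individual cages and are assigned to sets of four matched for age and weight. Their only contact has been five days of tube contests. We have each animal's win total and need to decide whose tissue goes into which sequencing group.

Tissue labeled from these totals could give you an expression comparison between lucky and unlucky mice.

Let p be the probability that one male beats another. An established relationship holds p near zero or one. For independent contests, the winner repeats with probability p² + (1−p)², which falls to one half for evenly matched opponents. Yet even coin flips produce unequal totals. Strangers meeting only in a tube tend to keep reversing through the first week, probably because they lack territorial interaction.

It follows that relationships must be established before tissue is collected. Keep the males housed singly, and let every pair meet once in each member's cage for 30 to 60 minutes under dim red light. From their defensive durations, A and B, calculate A/(A+B). A larger share predicts lower rank, whereas attacks and matched weights do not.

Then run two tube round robins daily, reversing the order in the second, for at least seven days. Results differ between laboratories, so confirm that winners repeat above chance and ranks hold for four round robins before dissecting.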